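How can a neuron follow a rhythm faithfully and score as unresponsive? Under alternating current stimulation of the cerebellum, thalamic cells often fire twice per cycle, half a cycle apart. The standard score treats spikes as arrows on a clock face, and opposite arrows sum to nothing.

Questionnaires suffer a milder version. When a rubber hand is stroked beside a visible real one, swapping it for the opposite hand weakens ownership but largely spares the sense of two touches. A combined score can miss this. In both cases, information disappears when dissimilar responses are pooled.

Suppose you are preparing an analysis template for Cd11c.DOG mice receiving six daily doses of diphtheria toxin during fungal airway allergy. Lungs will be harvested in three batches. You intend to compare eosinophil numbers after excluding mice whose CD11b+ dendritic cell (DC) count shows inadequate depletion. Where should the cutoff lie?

Any cutoff would rest on a mixed population, whose members can offset one another. Like the two volleys of spikes, conventional cDC2s and CD64+ inflammatory DCs pull in opposite directions within this gate. The rule could therefore exclude well-depleted mice, perhaps most of them.

Under this regimen, inflammatory DCs can outnumber their control counterparts enough to keep both CD11b+ and total MHCII+CD11c+ counts from falling. Build the template around subsets instead.

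1. Remove macrophages using several markers, without discarding every CD64+ cell.
2. On inflamed controls, gate XCR1+ cDC1s, CD26-low CD64+ inflammatory DCs and CD26-high cDC2s, then Mgl2+ cDC2s.
3. Plot absolute counts against equally challenged, toxin-treated wild types.
4. Check that changes in non-overlapping subsets, including unclassified cells, add up to the parent gate's change.
5. Base any exclusion rule on cDC1 and Mgl2+ cDC2 losses, and fix it before viewing the eosinophil results.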